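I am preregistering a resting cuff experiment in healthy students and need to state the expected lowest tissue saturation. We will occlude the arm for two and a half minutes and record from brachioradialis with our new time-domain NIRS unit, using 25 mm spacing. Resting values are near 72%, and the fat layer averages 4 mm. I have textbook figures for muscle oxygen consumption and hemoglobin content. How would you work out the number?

The usual approach converts oxygen consumption into a slope, but it ignores how strongly the displayed rate depends on the instrument. It can suggest 10 or more percentage points per minute, which resembles some continuous-wave oximeters. For your time-domain setup, start from about 4, despite its reputation for sensing deeper. Baseline minus rate times duration gives 72 − 4 × 2.5, so register roughly 62%, assuming a steady fall. Support for this rate is limited, so first fit the opening minute of a few pilot occlusions.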